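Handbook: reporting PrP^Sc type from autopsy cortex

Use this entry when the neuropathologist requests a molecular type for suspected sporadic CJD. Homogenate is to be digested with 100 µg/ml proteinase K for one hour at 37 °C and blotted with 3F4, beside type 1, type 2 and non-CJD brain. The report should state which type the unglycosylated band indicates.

1. Confirm the conditions. With 1E4 after 5–10 µg/ml proteinase K, type 1 or protease-sensitive PrP^Sc can mimic type 2. This procedure uses 3F4 and well over 25 µg/ml, so conventional reading applies.
2. Check the controls, because they validate the run. Require 21 kDa for type 1, 19 kDa for type 2 and no non-CJD signal.
3. Refer blank samples for further testing, because digestion erases protease-sensitive PrP^Sc.
4. Report a lone 21 kDa band as type 1 and a strong 19 kDa band as type 2, without additional digests.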